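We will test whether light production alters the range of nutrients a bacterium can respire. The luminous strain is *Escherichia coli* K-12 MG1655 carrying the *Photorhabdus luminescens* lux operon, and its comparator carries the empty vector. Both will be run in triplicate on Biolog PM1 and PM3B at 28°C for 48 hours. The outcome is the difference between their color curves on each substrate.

Both strains will be inoculated in standard IF-0a according to the manufacturer's *E. coli* instructions, including the usual carbon source for PM3B. Supplemented, ammonium-free M9 is warranted when the cells themselves are *Photorhabdus*, given that genus's reported inhibition by IF-0a and failure to use inorganic nitrogen. Here it contributes only the light genes, and the host performs normally in IF-0a. Ammonium therefore remains a valid positive control. We will subtract each plate's negative control and compare areas under the replicate curves between strains.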